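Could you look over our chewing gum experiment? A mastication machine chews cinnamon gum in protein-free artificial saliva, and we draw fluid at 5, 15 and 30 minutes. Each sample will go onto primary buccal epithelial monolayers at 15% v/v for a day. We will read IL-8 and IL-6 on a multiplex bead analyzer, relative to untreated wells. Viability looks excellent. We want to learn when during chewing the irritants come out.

Every sample brings 15% saliva that your untreated wells lack. Salts-only recipes at 5–20% can drive monolayer IL-8 up with dose, as much as about 15-fold, without harming viability. Before using gum, titrate blank fluid at 1, 2.5, 5, 10 and 20%. Keep the highest level whose blank-to-medium ratios meet preset tolerances for both cytokines, then compare samples with that blank. If none qualifies, pilot three-dimensional tissue, where IL-8 seems less affected. Evidence is limited and responses vary by recipe, cytokine and model, so let your blanks decide the whole combination.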